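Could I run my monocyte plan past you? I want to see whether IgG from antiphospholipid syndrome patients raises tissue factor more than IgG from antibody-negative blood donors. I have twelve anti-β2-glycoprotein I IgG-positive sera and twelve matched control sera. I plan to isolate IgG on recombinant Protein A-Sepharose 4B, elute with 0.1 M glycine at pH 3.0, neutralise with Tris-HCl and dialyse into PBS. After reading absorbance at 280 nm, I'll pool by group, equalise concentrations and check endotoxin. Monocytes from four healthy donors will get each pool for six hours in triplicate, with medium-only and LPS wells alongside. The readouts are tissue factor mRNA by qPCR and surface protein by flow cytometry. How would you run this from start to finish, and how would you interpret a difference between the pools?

My first thought is about what comes off the column. Protein A also binds some IgM and IgA through their VH3 regions, but these should be a small share of the eluate, roughly a few to ten percent, in both groups. To explain your result, that minority would have to carry most of the activity in sera selected for anti-β2-glycoprotein I IgG. That is unlikely, so I'd keep your purification.

Process patient and control sera identically, neutralise immediately, dialyse, and pool equal IgG masses from each person. Spin out aggregates, confirm that the patient pool still binds β2-glycoprotein I, and aim for endotoxin below roughly 0.03 EU/ml in the wells. Rest the monocytes, then add each pool at about 100 to 200 µg/ml in medium containing serum or purified β2-glycoprotein I, so the antigen is present.

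At six hours, normalise tissue factor mRNA to stable reference genes, and stain with Fc blocking, gating on live CD14-positive cells. LPS should give a clear rise, while control IgG should stay near medium alone. Average the triplicates and compare the pools within each donor, giving four paired comparisons.

If the patient pool consistently raises both readouts above the control pool, with endotoxin equally low, conclude that pooled patient IgG induces more monocyte tissue factor. That conclusion describes the pools, rather than each of the twelve patients.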